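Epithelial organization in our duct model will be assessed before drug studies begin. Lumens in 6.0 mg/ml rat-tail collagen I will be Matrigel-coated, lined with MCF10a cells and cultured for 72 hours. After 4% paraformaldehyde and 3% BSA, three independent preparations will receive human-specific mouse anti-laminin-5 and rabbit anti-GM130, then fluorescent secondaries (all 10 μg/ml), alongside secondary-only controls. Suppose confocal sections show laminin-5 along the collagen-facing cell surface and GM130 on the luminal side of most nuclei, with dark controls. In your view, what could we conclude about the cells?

The natural reading is that the cells have established apical-basal polarity in the correct orientation for a duct. Polarized mammary epithelial cells deposit laminin-5 at their basal surface and position the Golgi, marked by GM130, on the apical side of the nucleus. Here, those markers place the basal side against the collagen and the apical side towards the lumen.

The Matrigel coating deserves a moment's thought, because it is rich in laminin and lies exactly where the basal signal appears. If the antibody bound the coating, it could draw a basal line regardless of what the cells were doing. However, Matrigel comes from a mouse tumour and its laminin is predominantly laminin-111, whereas laminin-5 is laminin-332, built from three different chains. A human-specific laminin-5 antibody would have to cross both species and isoform to label that material, which is unlikely. The anti-mouse secondary could in principle bind traces of mouse immunoglobulin in the coating, but that would have shown up in the secondary-only controls, and they are dark. Those controls do not test the primary, for which the reassurance is its specificity. In addition, the Golgi's position is an intracellular readout that staining of the coating could not mimic, and it indicates the same orientation.

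The straightforward interpretation therefore holds. With this pattern across three independent preparations, you can conclude that by 72 hours the MCF10a cells form a polarized lining, with most cells directing their apical side towards the lumen and with their own laminin-5, a basement membrane component, deposited at the collagen-facing surface. This is the duct-like organization you would want in place before starting the drug studies.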